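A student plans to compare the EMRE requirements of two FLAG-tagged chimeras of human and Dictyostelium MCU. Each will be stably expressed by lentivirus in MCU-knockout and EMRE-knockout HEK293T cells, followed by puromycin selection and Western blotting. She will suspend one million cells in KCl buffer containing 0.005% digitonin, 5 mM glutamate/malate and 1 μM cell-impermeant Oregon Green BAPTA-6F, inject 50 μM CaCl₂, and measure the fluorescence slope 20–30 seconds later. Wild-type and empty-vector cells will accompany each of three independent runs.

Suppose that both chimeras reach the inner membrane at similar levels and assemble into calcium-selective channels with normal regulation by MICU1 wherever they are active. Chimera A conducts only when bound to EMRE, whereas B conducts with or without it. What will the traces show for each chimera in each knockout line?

Digitonin opens the plasma membrane while leaving mitochondria intact, so the dye reports calcium outside them. Adding CaCl₂ raises fluorescence, and mitochondrial uptake then lowers it. MCU-knockout cells still supply EMRE, whereas EMRE-knockout cells have none, leaving their native MCU inactive.

A working chimera could look inactive if its expression collapsed the membrane potential, but that would require a substantial ion leak or calcium overload. These channels are calcium-selective and kept closed by MICU1 at resting calcium, while glutamate/malate fuels respiration. The driving force should therefore be intact when the pulse opens them.

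All traces will jump on injection, after which wild-type traces will fall and empty-vector knockout traces will stay high. **Chimera A will give a falling trace in MCU-knockout cells but a high, nearly flat trace in EMRE-knockout cells. Chimera B will give a falling trace, with a clearly negative slope at 20–30 seconds, in both lines.**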